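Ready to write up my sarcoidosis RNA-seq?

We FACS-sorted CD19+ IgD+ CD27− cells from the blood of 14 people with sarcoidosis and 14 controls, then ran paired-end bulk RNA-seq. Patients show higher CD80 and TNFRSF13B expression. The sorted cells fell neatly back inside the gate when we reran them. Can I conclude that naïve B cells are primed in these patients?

Such profiles average everything your gate admits, including any memory cells, which would pass your rerun too. Computational CITE-seq naïve gates can be almost a third memory, varying by disease. FACS fractions look considerably purer, but the gap is unexplained and labs' experiences differ, so check yours.

Reconstruct receptors from your reads and compare mutations per sequence between groups. If heavily mutated sequences are unevenly distributed, confirm priming in single cells. Add CD20/CD21/CD24 gates only if you find contamination. They cost yield, are untested on sorters and don't remove disease confounding.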